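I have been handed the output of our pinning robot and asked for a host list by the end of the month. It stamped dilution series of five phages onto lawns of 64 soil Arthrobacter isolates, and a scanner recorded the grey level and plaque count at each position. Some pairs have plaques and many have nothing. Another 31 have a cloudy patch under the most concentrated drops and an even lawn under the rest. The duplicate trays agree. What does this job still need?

I could filter on plaque count, but the scanner only sees infection that spreads through agar before the lawn matures. A phage can make progeny without managing that. Filtering on grey level fails too, since lysis from without or enzymes in the lysate can thin a lawn. Duplicates simply repeat the ambiguity, so those 31 pairs are undetermined until I measure titre change in broth.

For each pair, I will infect exponential-phase cells at about 0.1 phage per cell, take a starting titre and shake for 24 hours at their usual temperature. Then I will remove the cells and titrate on the propagation strain. My controls will be phage in cell-free medium, phage with its propagation strain, and each isolate alone.

I need log10(final titre / starting titre) from two independent experiments, each in duplicate. A reproducible rise beyond titration error and any cell-free change puts the pair on the list as "amplified in broth without forming plaques". The others get "no amplification detected under these conditions". Most may well end up there, but the images cannot tell me which.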